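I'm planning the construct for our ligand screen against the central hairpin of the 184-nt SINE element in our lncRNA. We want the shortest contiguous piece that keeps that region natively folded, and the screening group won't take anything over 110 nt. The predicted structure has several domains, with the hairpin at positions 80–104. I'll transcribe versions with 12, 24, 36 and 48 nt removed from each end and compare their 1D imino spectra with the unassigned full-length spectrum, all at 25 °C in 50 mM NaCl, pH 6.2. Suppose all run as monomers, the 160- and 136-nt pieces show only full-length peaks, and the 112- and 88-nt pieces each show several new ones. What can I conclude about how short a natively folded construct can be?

First write down what each piece contains. The 160-mer spans positions 13–172, the 136-mer 25–160, the 112-mer 37–148 and the 88-mer 49–136. All retain the hairpin, and all are centred on it, although the domain containing it need not be.

Dimers are an unlikely source of the new peaks, since everything runs as a monomer. Much warmer or more alkaline conditions would erase imino signals, and much higher salt could favour additional contacts, but your conditions are mild and identical throughout. A new helix end might shift a peak or two. Several new peaks make altered pairing plausible, though without assignments you cannot place it in the hairpin.

So the 136-mer probably keeps native structure, and something changes when 25–36 and 149–160 are removed. It is tempting to put the minimum between 112 and 136, but that assumes folding can only worsen as you shorten.

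Follow the trimming much further and that assumption fails. A cut through a neighbouring domain leaves strands without their partners, free to pair elsewhere. Cut deeper and those strands disappear, so the native fold can return. Even the 25-nt hairpin might fold correctly alone, although it could lack surroundings that matter for binding. Moving both ends together also hides which cut caused the trouble. One side might tolerate losing seventy nucleotides while the other tolerates only thirty.

You can conclude that 136 nt is the shortest tested piece consistent with native folding, but the series sets no lower limit and does not rule out a construct under 110 nt. I would next make the smallest complete predicted domain containing 80–104 that fits your limit, cutting in unpaired linkers however unequal the deletions. Check it against full-length RNA using imino NOESY, looking for the same connections through the hairpin stem, since matching unassigned peaks alone cannot show that this region survived. I am confident that the series leaves the minimum open, and moderately hopeful about the new construct, because its boundaries rest on a prediction.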